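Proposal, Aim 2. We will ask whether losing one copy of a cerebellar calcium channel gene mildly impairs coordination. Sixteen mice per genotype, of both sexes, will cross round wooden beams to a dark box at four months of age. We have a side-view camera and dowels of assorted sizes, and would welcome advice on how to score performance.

Review. Before choosing a score, note that you are weakening one way of reaching a goal that can be reached in another. If the fallback takes over, any measure of completion alone will make the damage seem small. A soil bacterium stripped of the first gene for an antibiotic can still protect roots, probably by finishing the compound from an intermediate in its surroundings, and so the antibiotic looks irrelevant.

Your mice also have a fallback, which is to hug the dowel and crawl. That can be about as fast as walking, and may offer fewer chances to slip, so you could wrongly conclude that one gene copy suffices.

I recommend two training days, then three filmed trials each at 12, 10, 8 and 6 mm, widest first. Have a blinded scorer classify each as a walk (belly clear, paws on top), a crawl (belly dragging or sides clasped) or a failure (fall, jump or rescue). Calculate each mouse's walks over all attempts, and only then interpret times and slips. Compare all three at every diameter, because only the intermediate beams, or only the narrowest, may separate the genotypes. Findings vary among laboratories, so please also test whether crawls really keep pace with walks on the same beam.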